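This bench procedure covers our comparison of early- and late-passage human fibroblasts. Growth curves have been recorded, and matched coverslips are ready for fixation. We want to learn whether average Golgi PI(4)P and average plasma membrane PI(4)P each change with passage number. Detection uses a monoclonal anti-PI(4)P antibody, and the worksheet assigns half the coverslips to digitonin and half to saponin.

1. Keep the worksheet's allocation. Splitting is needless with recombinant SNAP-P4C, which shows both pools in cold saponin, but this experiment uses an antibody.
2. Run the standard digitonin protocol for the Golgi, because the antibody largely misses that pool after saponin.
3. Run the standard saponin protocol for the plasma membrane, which stains poorly after digitonin.
4. Process and image both passages together, so that handling does not mimic ageing.
5. Compare background-subtracted averages between passages within each protocol, since the two preparations have no common intensity scale.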